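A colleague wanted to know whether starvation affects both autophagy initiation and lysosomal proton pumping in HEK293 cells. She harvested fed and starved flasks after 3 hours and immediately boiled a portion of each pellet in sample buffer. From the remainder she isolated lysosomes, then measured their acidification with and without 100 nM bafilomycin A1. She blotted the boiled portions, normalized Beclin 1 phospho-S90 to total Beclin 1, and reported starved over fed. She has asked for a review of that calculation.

Her calculation stands. Bafilomycin complicates this readout when living cells receive it: 100 nM for 3 hours can induce S90 phosphorylation despite full nutrition, inflating the fed reference. Reactive oxygen species are the tentative explanation, since N-acetylcysteine blocks the effect. Here, though, the drug touched only isolated lysosomes, after the blot samples had been boiled. It could not have influenced those bands. She should keep dividing the starved phospho-to-total ratio by the fed one and report it as the starvation response, with no extra antioxidant control.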